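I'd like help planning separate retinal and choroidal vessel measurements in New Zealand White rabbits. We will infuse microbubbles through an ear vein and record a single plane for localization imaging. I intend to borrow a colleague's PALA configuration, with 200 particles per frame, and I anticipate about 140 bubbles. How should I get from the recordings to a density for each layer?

That 200-particle cap can erase the rabbit retina even when you expect fewer bubbles. If the layer is missing, first reprocess the same recording with nothing changed except removing the cap. Log per-frame counts and compare retina with vitreous. Coherent vessels above that background mean the cap hid them; otherwise, investigate filters, plane, sensitivity and perfusion.

Use that image for diagnosis only, since uncapped PALA is too noisy here to quantify. Take your densities from a complete eye pipeline that resolves both layers with low background, and reproduce it in full before tuning it.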